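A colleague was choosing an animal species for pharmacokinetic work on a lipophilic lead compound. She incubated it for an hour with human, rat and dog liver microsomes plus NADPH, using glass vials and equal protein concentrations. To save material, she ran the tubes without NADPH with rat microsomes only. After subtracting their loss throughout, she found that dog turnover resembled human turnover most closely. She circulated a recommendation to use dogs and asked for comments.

Most people would subtract that single control too, since the tubes seem alike. However, a lipophilic compound can disappear without being metabolized, and this loss can differ between preparations by tens of percentage points, even in glass at equal protein. Dog and human might look similar simply because both give poor recovery. Their entire apparent turnover could be background.

The recommendation should therefore wait. For dog and human, list the percentage of parent recovered and mark the fraction metabolized as undetermined. Even a tentative species ranking is unsupported.

Repeat all three species with and without NADPH, in replicate, beside a blank lacking microsomes. Sample at zero and several early times, extract identically, and check recovery against the amount added. For each species, percent NADPH-dependent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. A difference within replicate scatter is unresolved. If background or scatter rivals depletion, quantify metabolites against authentic standards and compare their formation while it is linear. Those results can then inform the choice of species.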